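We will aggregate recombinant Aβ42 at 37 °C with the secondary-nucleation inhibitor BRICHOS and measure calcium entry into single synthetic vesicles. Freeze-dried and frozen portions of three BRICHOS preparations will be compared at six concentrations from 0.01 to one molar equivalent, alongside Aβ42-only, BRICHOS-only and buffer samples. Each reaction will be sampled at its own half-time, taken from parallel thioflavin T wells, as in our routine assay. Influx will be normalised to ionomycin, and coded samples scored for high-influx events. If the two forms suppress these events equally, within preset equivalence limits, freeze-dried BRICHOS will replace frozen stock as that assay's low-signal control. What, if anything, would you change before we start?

A vesicle in this assay brightens when calcium reaches the dye inside it. Aβ42 oligomers can let calcium in, but so can other membrane-disturbing material, so we should consider whether two BRICHOS stocks could look alike for the wrong reason.

Freeze-drying might produce damaged protein or leave residues that make vesicles leak. Your BRICHOS-only samples would reveal that against buffer. A carried-over calcium binder could instead hide influx, but it would have to compete with a large calcium excess, which is unlikely for matched portions of the same preparations. Ionomycin normalisation handles differences in dye loading, and coding protects the scoring.

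The sampling time deserves more thought. BRICHOS delays aggregation, so could waiting for each reaction's own half-time erase its effect? At that point, the reactions contain roughly equal amounts of fibril and of remaining monomer. What differs is how much fibril surface BRICHOS covers, and therefore how quickly that surface generates oligomers. Active inhibitor should still lower the signal, while weakened inhibitor should lower it less. A fixed clock time would mix this effect with differences in reaction progress.

Thioflavin T reports dye binding to fibrils, and a coating of BRICHOS might change its brightness. However, a proportional change in brightness leaves the half-time intact, and using parallel wells keeps that dye out of the vesicle measurement.

Could both forms simply push influx down to background, concealing a loss of potency? At one molar equivalent they might. Your six concentrations span a hundredfold range, though, and should include partial suppression, where a weaker stock would show itself. The Aβ42-only samples establish whether there was a signal to suppress, and would expose two equally inactive stocks. Splitting three preparations also keeps batch differences from masquerading as a storage effect.

Finally, equal suppression would not prove an identical molecular mechanism, but a low-signal control only needs to perform reliably in the assay you are testing.

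I would change nothing and run the comparison as designed, adopting the freeze-dried material if it meets your preset limits. I am confident that the design can support that decision, whichever way the result falls.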